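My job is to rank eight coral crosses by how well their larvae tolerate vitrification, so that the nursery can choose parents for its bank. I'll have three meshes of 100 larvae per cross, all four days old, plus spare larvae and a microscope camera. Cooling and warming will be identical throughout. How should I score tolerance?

The obvious score is how many are moving afterwards. But a ranking by numbers assumes that injury always lowers the number. Where injury can instead divide an individual into viable parts, the most fragile group can come top.

Coral larvae can apparently crack during vitrification and warming, and the pieces swim like ordinary larvae. I don't know whether crosses differ in this, but if they do, I could recommend the very parents whose offspring break most.

Since swimmer counts can overstate survival, I'll pair them with volumes. At 24 hours I'll count only forward swimmers of normal shape, then measure about 100 per cross where available. Each cross needs its own untreated and cryoprotectant-only controls of the same age, as some may simply make smaller larvae. I'll tabulate yield beside the median volume ratio, and won't rank a cross as tolerant on a high yield of undersized swimmers.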